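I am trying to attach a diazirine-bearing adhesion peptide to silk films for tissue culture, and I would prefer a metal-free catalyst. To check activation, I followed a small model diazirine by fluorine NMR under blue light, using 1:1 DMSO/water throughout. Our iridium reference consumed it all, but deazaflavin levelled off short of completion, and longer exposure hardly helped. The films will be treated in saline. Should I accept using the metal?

Plateaus like this often arise when the catalyst is gone before the substrate is. Blue light drives deazaflavin to oxidise DMSO, giving dimethyl sulfone and accelerating the catalyst's decay. Your films will never see that much DMSO, so the test may have undersold it.

Repeat the measurement in PBS at pH 7.4. For each millilitre, combine 980 µL of buffer with 10 µL each of 10 mM diazirine and 1 mM deazaflavin in DMSO. Purge with argon for 10 minutes, then expose separate vials for 1, 2, 5 and 15 minutes. Spike with 100 µM 4-(trifluoromethyl)benzoic acid and normalise the diazirine integral to it. The fractional drop from a foil-wrapped control is your conversion. Use a water-soluble iridium complex as the reference in this medium.

The explanation rests on few data, so check your old sample as well. A weakened deazaflavin absorption band and a proton singlet around 3.1 ppm would support it. If activation recovers in buffer, compare actual grafting on silk in air before committing.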